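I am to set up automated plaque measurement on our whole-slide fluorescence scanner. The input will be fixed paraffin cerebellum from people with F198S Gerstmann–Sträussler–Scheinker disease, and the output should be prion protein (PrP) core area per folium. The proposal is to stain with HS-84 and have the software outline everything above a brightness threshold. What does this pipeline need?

The stain matters more than my threshold. HS-84 leaves these cores unlit and marks their rims, as does pFTAA, so the software would outline the wrong material. I need thioflavin S, which does light them. Because it also binds amyloid-β, its outlines can swallow the rims too. I'll therefore align each scan with two neighbours, one immunostained for mid-region PrP to confirm cores and one for amyloid-β to guide trimming. I'll export the trimmed thioflavin S areas and give rims their own column.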